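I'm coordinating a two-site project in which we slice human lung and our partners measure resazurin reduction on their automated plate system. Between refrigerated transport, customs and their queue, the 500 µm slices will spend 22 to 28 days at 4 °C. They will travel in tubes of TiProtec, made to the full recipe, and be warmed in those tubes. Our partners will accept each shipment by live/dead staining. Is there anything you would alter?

Ship them without the recipe's iron chelators, deferoxamine and LK 614. A two-week journey would make little difference, but over three to four weeks these additives can depress metabolic recovery roughly two- to fivefold. Change the acceptance test too, since weakened slices can still stain as alive. Have your partners measure blank-corrected resazurin reduction after three hours at 37 °C in the shipping solution. This guidance is provisional, so first send both formulations from the same donors, wait the full delay, and adopt the more active one.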